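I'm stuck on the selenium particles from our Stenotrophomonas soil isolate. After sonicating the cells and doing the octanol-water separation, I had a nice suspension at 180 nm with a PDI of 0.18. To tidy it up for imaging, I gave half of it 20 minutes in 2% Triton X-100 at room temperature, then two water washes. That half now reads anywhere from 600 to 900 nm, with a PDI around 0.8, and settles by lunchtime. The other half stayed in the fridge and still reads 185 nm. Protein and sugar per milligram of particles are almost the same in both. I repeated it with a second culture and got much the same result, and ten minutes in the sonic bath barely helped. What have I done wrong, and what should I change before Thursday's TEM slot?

Triton is the likely culprit. Although mild, it can clump these particles while removing little of their lipid-rich coating. Your unchanged protein and sugar argue against wholesale stripping, but it could have removed stabilizing lipids, which neither assay measures. Extra pelleting during the washes is the other suspect.

For Thursday, use the untreated half. Recheck its size, put 5 µL on a glow-discharged carbon grid for a minute, and blot. To tidy it up, touch the grid to two drops of water and blot again. Make a fivefold diluted grid too, and leave both unstained. I wouldn't spend time rescuing the treated half.

Detergent effects vary between preps, so confirm the cause by taking a spare untreated aliquot through the same washes without Triton. If it stays near 185 nm, drop the detergent from future preps. If it clumps, spin more gently or dialyze instead. Don't substitute boiling SDS, which strips more coating and doesn't reliably preserve size either.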